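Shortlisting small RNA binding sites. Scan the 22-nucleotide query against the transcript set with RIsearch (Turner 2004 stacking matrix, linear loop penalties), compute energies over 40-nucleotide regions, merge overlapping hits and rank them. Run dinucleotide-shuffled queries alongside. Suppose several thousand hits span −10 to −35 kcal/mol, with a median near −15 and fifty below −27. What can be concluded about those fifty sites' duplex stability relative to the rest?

The main thing to weigh is whether RIsearch's simplified energy model could scramble your ranking. Linear loop penalties only approximate the full nearest-neighbour treatment, and the error varies with each duplex's bulges and internal loops, so it won't cancel as a constant offset. However, most of the stabilisation comes from stacking, for which you are using the Turner parameters. As a rough estimate, I would expect discrepancies of one to a few kcal/mol for duplexes this short. Your fifty lie more than 12 kcal/mol below the median, so the error would need to be several times larger to make them ordinary hits. A 22-nucleotide query also generally needs extensive pairing to reach −27 kcal/mol, which leaves limited room for badly scored loops. Close neighbours may swap places, particularly around the cutoff, but the group should stay near the top.

You might also wonder whether these sites simply reflect GC content or the size of the search. Your dinucleotide-shuffled queries address that by showing how often a sequence of similar composition reaches −27. If they produce a similar tail, your query has no special excess of strong sites. That wouldn't undermine the stability ranking, because a duplex that arises by chance is just as stable as its sequence makes it.

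You can conclude that the fifty are predicted to form substantially more stable duplexes than the bulk of the hits, and that this separation would very likely hold under the full model. They are a sound shortlist, with sites within roughly 2 kcal/mol of one another best treated as tied, including those just outside the cutoff. The conclusion concerns the duplexes themselves, while occupancy and regulation in cells also depend on accessibility, abundance and protein partners.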